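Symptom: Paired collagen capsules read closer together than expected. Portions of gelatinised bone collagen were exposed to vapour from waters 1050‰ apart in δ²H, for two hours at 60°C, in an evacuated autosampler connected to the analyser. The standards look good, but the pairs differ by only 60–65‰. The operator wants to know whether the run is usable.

Keep the run, and correct each sample with its own measured exchangeable fraction. Under these online conditions, only about 6% of collagen hydrogen exchanges (roughly 5–10%), and 0.06 × 1050‰ is 63‰. That separation does not call for leak hunting or longer equilibration.

The familiar 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate it. Even halved for mild conditions, it overshoots. Results from different laboratories are mixed, so check yours with replicate pairs, dividing the aliquot difference by the water difference to approximate the fraction.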